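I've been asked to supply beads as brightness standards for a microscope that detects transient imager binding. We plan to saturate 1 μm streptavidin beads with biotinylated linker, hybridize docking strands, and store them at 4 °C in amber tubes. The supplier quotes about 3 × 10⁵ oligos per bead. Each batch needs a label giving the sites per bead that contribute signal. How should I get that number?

The supplier describes how much a surface can hold, whereas my label promises how much a probe can use. Those can differ when a surface is assembled in layers, since every layer has to form and remain reachable. Crowding may interfere, though that explanation is untested.

Here signal needs a docking strand to find a linker, and an imager to find that strand. A label based on capacity would probably make a good microscope look hopelessly insensitive.

Beads made this way can show about a thousandfold fewer sites than nominal, meaning hundreds each. That comes from one product, so I'll count ours. I'll image whole beads with HILO illumination and an astigmatic lens, starting at 500 pM imager for 30 minutes with 100 ms frames. After merging consecutive localizations into events, I'll simulate beads with different site numbers and find which reproduces each bead's event total. The label will give the distribution of accessible sites, along with the assumed origami on-rate of 10⁶ M⁻¹ s⁻¹.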